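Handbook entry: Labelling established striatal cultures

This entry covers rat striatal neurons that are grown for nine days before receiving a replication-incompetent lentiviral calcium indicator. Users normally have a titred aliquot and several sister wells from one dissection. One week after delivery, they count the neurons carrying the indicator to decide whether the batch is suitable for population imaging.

1. Prepare fresh bovine testicular hyaluronidase in warm complete medium. Developing neurons surround themselves with hyaluronan, which seems to keep vector from reaching some of them.
2. Add it alongside the vector at a final 10–30 U/mL. This range improves transduction without noticeably increasing death, whereas 100 U/mL can injure cultures.
3. Postpone feeding for at least two days, so that enzyme and vector remain together.
4. Check indicator-positive fractions, viability and calcium activity against vector-only wells, because support comes from limited cortical work and hyaluronan influences synapses.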